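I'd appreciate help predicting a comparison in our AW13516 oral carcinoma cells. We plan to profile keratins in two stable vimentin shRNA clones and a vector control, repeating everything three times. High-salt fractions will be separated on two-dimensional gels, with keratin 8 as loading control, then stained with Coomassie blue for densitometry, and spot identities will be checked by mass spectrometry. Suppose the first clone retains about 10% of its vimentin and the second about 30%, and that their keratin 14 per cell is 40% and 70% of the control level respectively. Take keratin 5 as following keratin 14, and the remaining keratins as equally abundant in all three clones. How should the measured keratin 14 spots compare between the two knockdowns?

Let's follow keratin 14 from dish to spot and see whether anything treats the two clones differently. Detergent and high salt remove soluble protein, but nearly all keratin stays in the pellet, and its assembly does not depend on vimentin. To erase the difference, we would have to lose over 40% of the second clone's keratin 14 selectively, far more than the usual soluble pool of a few percent. Keratin 5 falls alongside it, and keratin 8 is constant, so our reference holds.

The same pellet retains vimentin, which has a similar isoelectric point and runs just above keratin 14. Could it or its fragments inflate the second clone's spot? They could if they overlapped, but these proteins normally resolve in two dimensions, and enough contamination to distort the ratio substantially should show in our mass spectra.

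Then we have handling. Warm urea can carbamylate keratins and spread their spots, while skin and dust can contribute keratin of their own. Fresh, unheated urea limits the first, which would affect both clones alike anyway. Stray keratin can trouble a mass spectrum, but is tiny beside a Coomassie spot from a keratin-enriched extract.

So, with staining in its linear range, we expect keratin 14 normalised to keratin 8 to read about 0.4 of control in the first clone and 0.7 in the second. The first clone's spot should be about 57% of the second's, making the second roughly 1.75 times as intense.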